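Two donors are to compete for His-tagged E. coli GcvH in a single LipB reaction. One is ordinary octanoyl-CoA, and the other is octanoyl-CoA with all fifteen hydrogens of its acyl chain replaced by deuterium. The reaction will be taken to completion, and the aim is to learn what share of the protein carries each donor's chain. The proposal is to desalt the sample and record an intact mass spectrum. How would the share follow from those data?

Each GcvH molecule accepts one chain. If the apo protein has mass M, the ordinary donor produces M + 126 Da. Each deuterium adds about 1 Da more, so the labelled donor produces M + 141 Da. The completed reaction therefore contains two populations 15 Da apart, which intact mass spectrometry can resolve on a protein of about 16 kDa.

Peak area is proportional to the amount of each population multiplied by its ionisation efficiency. These products differ only in isotopes and ionise essentially alike, so that factor cancels. The labelled share is then heavy area / (heavy area + light area).

Had the question been whether GcvH was modified at all, 12% SDS-PAGE would serve, because the octanoylated protein runs visibly below the apo form. Here both populations are octanoylated, and that shift says nothing about which donor supplied the chain. Proceed with the spectrum as proposed, integrate the deconvoluted peaks at M + 126 and M + 141, and report the share from their areas.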